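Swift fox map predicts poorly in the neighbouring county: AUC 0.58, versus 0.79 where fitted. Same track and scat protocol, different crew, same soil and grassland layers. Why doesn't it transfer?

My first suspect is the crew, since track and scat surveys depend heavily on skill even under one protocol. I would check these in order.

1. The crews may differ in finding or identifying sign, or have faced different tracking conditions. Estimate detection separately by county, and verify track photos blind or test scat DNA for red fox and coyote. Then model crew effects and drop doubtful records. If that loses too many and you have repeat visits, keep them as uncertain and give tracks and scat their own true and false detection probabilities. Separating those rates takes enough confirmed records, such as fresh scat verified by DNA.

2. Something unmapped may limit foxes there, such as coyotes, tall vegetation or recent cultivation. Map the errors over current imagery, and add whatever explains the clusters.

3. The habitat range may differ, so compare covariate histograms. Values outside the original range call for refitting with both counties. Uniformly suitable habitat lowers AUC even for a sound model, so check calibration instead.

4. The 0.79 may be optimistic, especially if calculated on the training data. Run spatially blocked cross-validation, which needs no new data and is worth doing straight away. If AUC falls to about 0.6, simplify the model.

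Crew and county are confounded, so the cleanest test is to have both crews independently survey the same 20 to 30 sites, ideally with cameras. Failing that, fit the new county separately, and avoid using the present map for decisions there.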